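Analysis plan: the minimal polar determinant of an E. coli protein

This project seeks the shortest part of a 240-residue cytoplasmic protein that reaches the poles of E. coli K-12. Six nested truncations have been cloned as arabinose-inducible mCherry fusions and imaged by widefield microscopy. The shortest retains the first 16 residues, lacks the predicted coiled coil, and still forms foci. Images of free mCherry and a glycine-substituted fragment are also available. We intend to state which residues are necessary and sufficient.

Sufficiency will be judged with superfolder GFP carrying lysine at position 206. We will verify that position by sequencing, because the original protein has valine. The mCherry images cannot settle the question, since weak association between tags might replace the coiled coil while leaving both negative controls diffuse.

The primary comparison will set this monomeric fusion against otherwise matched fusions with the dimer-promoting substitutions V206A or N149Y. Using both guards against a quirk of one mutation. We will also image all three free tags and the full-length protein with the monomeric tag.

After confirming intact fusions at similar abundance, we will score about 100 fluorescent cells in each of three cultures and report the fraction containing foci.

Localization of the monomeric fusion will mean that the fragment needs no added dimerizer. Localization confined to the dimerizing fusions, with diffuse free tags, will be reported as sufficiency when dimerized and checked by adding a leucine zipper to the monomeric fusion. Foci unique to mCherry will be called tag-dependent and unexplained. We assume no outcome, since the frequency of this artifact is unknown.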